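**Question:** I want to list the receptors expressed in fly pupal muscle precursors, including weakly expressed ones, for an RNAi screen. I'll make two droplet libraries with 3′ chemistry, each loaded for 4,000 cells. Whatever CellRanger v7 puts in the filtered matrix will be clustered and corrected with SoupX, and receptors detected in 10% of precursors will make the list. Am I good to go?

**Best answer:** You are trusting an unchecked selection to set the size of a subtraction. If blanks are selected along with real samples, background can be overstated, and faint signals are easily wiped out.

Here, that means good receptors slipping under your 10% rule. CellRanger v7 sometimes calls far more cells than expected, and the low-UMI extras can inflate SoupX's estimate severalfold, probably because many contain only ambient RNA.

Add a checkpoint before correction. If calls greatly exceed 4,000 and the log UMI histogram has a separate low hump, rerun with `--force-cells=4800`. You should still see some of the hump, so go higher if you don't. Pick a threshold at the dip separately for each library, and remove barcodes below it unless they have distinctive markers. Then recluster, give SoupX the complete raw matrix, and inspect its estimate before building your list.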